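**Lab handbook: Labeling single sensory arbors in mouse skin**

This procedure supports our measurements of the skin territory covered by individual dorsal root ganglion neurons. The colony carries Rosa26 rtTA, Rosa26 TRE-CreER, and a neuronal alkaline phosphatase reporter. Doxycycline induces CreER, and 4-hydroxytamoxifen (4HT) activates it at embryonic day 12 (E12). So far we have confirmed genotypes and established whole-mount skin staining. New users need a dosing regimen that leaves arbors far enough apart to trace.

1. **Schedule doxycycline from the plug, beginning around E3.** Dosing shortly before 4HT seems sufficient, but an unused Tet promoter can lose its ability to respond during development, probably by epigenetic silencing. Extra 4HT cannot replace missing CreER. A visibly pregnant dam has already passed the likely window.

2. **Compare that start with a late one, such as E9, before committing animals.** For retinal ganglion cells, E2–E4 is the useful window, and starts after about E5 give little or nothing. That guidance is narrowly based and the mechanism is inferred, so sensory neurons need their own check. Keep the concentration and 4HT treatment identical between groups.

3. **Begin with 1 mg/mL in the drinking water, ending on E13.** This provisional recipe keeps induction going until a day after the injection.

4. **Inject 4HT once, intraperitoneally, on E12.** Once the start day is settled, vary only this dose. Titrating after too late a start can give blank skin at every dose and teach you nothing.

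5. **Include two control groups.** Doxycycline alone measures untimed recombination. If it labels cells, reduce the concentration or start later within E2–E4. Doxycycline from conception plus 4HT is the positive control, but it is unsuitable for routine use because such long exposure allows recombination without 4HT.

6. **Grade samples as blank, sparse, or too dense.** Define sparse by whether arbors can be traced, since the retinal criterion of 1–50 cells may not suit skin. Select the regimen with the highest usable yield. For blank litters, review the doxycycline dates first.

7. **Map any clusters.** An early clone that stayed inducible can host several independent recombination events.

8. **Collect at least N/p samples from several litters.** N is the number required and p is the usable fraction in the pilot. This allows for the blanks that even a good regimen produces.

Repeat the calibration for every new reporter. The early window does not apply to CreER lines without Tet control.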